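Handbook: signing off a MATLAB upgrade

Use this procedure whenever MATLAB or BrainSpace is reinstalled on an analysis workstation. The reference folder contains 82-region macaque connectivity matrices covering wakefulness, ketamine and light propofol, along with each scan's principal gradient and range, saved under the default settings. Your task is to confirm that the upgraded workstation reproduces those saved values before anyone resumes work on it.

1. Confirm the scope of the job. When we ask whether an anaesthetic changes gradient range, we add a cosine kernel and densities of 50% and 90%, because in macaque data at this resolution they detect contrasts that the defaults miss, including light propofol. This job asks whether the same inputs give the same outputs. The reference values came from the defaults, so those are the only settings needed.

2. Load the stored matrices and verify their checksums. Do not rebuild them from the images, since a preprocessing difference could then be mistaken for an installation fault.

3. Select diffusion map embedding with the normalized angle kernel, 10% density and alpha 0.5. BrainSpace expresses that density as a sparsity of 90. Enter the values explicitly so that the log shows what was run, and copy any alignment options and random seed from the reference script.

4. Set the numerical tolerance before running anything. It should allow for floating-point rounding and little else. Fixing it first stops you from stretching it to fit a discrepancy.

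5. Compute every principal gradient and compare it with its saved counterpart, region by region. If an entire gradient has reversed sign, flip it before comparing, because an eigenvector's sign is arbitrary.

6. Compute maximum minus minimum and compare ranges scan by scan. Group averages can conceal offsetting errors, and significance tests between states say little about whether two machines agree.

7. If anything falls outside tolerance, check the toolbox version, the region order and the MATLAB path for duplicate functions. Keep the embedding settings fixed while you do so, since changing them would introduce a second source of difference.

8. Once every scan matches, record the software versions and the largest discrepancy, and release the workstation for use.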